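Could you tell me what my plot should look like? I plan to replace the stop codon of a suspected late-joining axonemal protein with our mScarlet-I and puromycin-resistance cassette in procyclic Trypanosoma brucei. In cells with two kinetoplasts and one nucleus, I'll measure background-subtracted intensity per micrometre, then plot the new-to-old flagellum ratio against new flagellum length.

A shorter flagellum naturally gives less total light, but measuring per micrometre takes care of that.

What makes prediction difficult is that your reporter alters the gene whose timing it reports. Late arrival can depend on when a protein is made or what it binds, and disturbing either may remove the lag.

Your insertion separates the coding sequence from its 3′ untranslated region (UTR) and adds bulk to the C-terminus. A faithfully reported late protein should give ratios well below one during growth. Yours might sit flat at one even if your idea is right, persuading you that it is wrong.

Such tags can wipe out old-flagellum enrichment in T. brucei while leaving localisation intact. This is known for only two related proteins, and the mechanism is unsettled, but it means that a flat plot would speak for your fusion alone. Make a second line with mScarlet-I at the N-terminus, preserving the native 3′ UTR, and plot it separately. Two plots near one support entry during assembly. If only the N-terminal plot lies low, suspect concealed late entry, and test wild-type cells with an antibody.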